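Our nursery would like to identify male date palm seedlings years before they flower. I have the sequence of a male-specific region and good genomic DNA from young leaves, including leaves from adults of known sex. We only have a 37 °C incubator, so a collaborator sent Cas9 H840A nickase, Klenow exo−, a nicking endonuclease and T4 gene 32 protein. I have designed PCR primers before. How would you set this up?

Above all, give each primer a 3′ extension beyond the Cas9 site whose own predicted Tm is over 50 °C. Your PCR habit of scoring the whole binding sequence will mislead you here. The polymerase apparently stalls against the Cas9 at the far site, so its first product never acquires that site's flap sequence. The partner primer has only its extension to bind with, and gene 32 protein reduces the stability further. If the extension is short, copying may begin without ever becoming exponential.

To lay out the assay, find two guides 100–250 bp apart in the male region, on opposite strands, with the PAMs on the outside. Write each primer from its 5′ end, beginning with a tail bearing your endonuclease's site. Add the complement of the released non-target flap, from protospacer position 16 down to 1, counting 1 as farthest from the PAM. Anything around 40–56 °C is fine for that piece. Now keep following the same strand inward until the added bases alone pass the threshold by nearest-neighbor calculation, typically after 15–25 bases. On paper, cut each first product off where the opposite protospacer begins, and make sure the partner primer still qualifies.

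If you end up relying on a single-base difference, place it in a required PAM base or the protospacer base touching the PAM. Positions two to five are poor choices.

At the bench, give the loaded Cas9 15 minutes with the leaf DNA, leave it in, and amplify for 90 minutes. Use each primer at 50 nM. Increase gene 32 protein from the usual 2 µM to 8 µM to cover the single-stranded stretches in genomic samples.

Read the result with capture and reporter peptide nucleic acid probes aimed at the middle of the product, since primer dimers could make a female look male. A gel doublet separated by about 20 bp is acceptable. Omitting Cas9 should abolish the specific signal.

Validate on your known adults first, using fresh extracts, because performance on badly degraded DNA is unknown. The stalling is deduced from the need for long extensions, and the cutoff is a practical one, so try several lengths if you alter the enzymes or temperature.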